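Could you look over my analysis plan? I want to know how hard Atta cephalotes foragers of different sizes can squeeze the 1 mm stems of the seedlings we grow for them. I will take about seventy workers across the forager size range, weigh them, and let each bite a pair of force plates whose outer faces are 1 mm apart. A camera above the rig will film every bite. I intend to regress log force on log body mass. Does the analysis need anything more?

Your regression suits your question. The extra step I considered was a correction for mandible opening angle. Bite force depends on that angle, and in one leaf-cutter species at least, bigger workers tend to meet the plates with their mandibles less widely opened. Someone who wants the scaling of peak force must therefore correct for angle and compare shared and size-specific optimum angles, because that choice can move the exponent.

Your plates, however, are as thick as your stems. A small forager that opens wide for the sensor must open just as wide for the seedling, so any force she loses is part of the answer. Correcting it away would credit her with force she cannot apply to the stem.

Calibrate the sensor, and account for its leverage and any misalignment as usual. Use the video to confirm that workers grip the plates with the part of the mandible they use on stems. Then regress each worker's highest force on mass, on log axes and with no angle correction, and report the slope and its confidence interval as the scaling of force at a 1 mm gape.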